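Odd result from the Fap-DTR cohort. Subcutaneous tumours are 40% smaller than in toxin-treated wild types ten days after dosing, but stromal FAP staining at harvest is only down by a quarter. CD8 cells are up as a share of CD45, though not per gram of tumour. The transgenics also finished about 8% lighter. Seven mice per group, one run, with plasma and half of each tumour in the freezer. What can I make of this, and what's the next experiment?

You can't yet attribute the smaller tumours to stromal loss or immunity. Ablating FAP cells in muscle and marrow causes cachexia and anaemia, which could itself slow growth. Unchanged CD8 cells per gram suggests that other leukocytes fell, while the modest FAP reduction could reflect poor killing or repopulation.

First, stain the frozen tumours for FAP, CD8, granzyme B and necrosis-associated vessel loss using CD31, and check whether weight loss tracks tumour size. Plasma can wait.

Then repeat with about ten mice per group, adding toxin-treated wild types fed to match the weight loss, plus extra mice harvested on day three to measure initial depletion. Count FAP cells in their muscle and marrow too before raising the dose, since these may be killed more readily than those in the tumour. Record haematocrit and muscle mass. If the effect survives weight matching, test CD8 dependence with a depleting antibody. Otherwise, confine ablation by co-implanting Fap-DTR fibroblasts into wild types.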